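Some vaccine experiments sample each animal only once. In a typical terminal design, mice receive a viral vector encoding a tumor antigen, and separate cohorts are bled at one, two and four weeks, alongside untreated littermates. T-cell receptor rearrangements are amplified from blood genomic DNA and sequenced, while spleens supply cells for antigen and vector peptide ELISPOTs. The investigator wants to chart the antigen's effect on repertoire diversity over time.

Every time point needs a sequenced empty-vector cohort matched for production, dose, route and schedule. Untreated littermates are insufficient because vector alone can lower diversity as much as vaccine, even when ELISPOT, which samples selected responses, favors the antigen. Limited evidence suggests roughly tenfold drops; the control establishes the local value.

At equal depth, calculate D = exp(−Σ p ln p) from clonotype frequencies p and compare log10 D between cohorts. Attribute only the difference from empty vector to the antigen. Also compare V/J usage and the share held by clones above 1%, which may discriminate better.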